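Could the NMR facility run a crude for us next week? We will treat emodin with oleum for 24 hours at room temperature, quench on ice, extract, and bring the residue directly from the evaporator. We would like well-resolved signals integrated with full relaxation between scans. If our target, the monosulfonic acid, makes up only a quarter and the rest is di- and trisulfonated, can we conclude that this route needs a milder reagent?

Unreliable integration is the usual objection, but resolved, fully relaxed signals take care of that. Our concern is that you would be judging a mixture that may not have finished changing. When reactive components remain together, the answer depends on when you look. In cell lysate, a truncated protein can be plentiful at the outset and degraded hours later, possibly by the proteasome, so an early sample misrepresents what is eventually there.

Your spectrum would be that early sample. Sulfonation reverses once the oleum is gone, presumably through residual acid and water, and you could abandon a good route over products that are only temporary.

So no, that conclusion wouldn't follow. Emodin's di- and trisulfonated products both collapse to one monosulfonic acid in about three hours in acetonitrile/hexane at room temperature, without a lasting disulfonated remainder. Keep the oleum, and stir the entire crude this way before neutralising or purifying anything. Bring us both layers and any solid at one and three hours, with an internal standard, and purify when the extra signals have vanished.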